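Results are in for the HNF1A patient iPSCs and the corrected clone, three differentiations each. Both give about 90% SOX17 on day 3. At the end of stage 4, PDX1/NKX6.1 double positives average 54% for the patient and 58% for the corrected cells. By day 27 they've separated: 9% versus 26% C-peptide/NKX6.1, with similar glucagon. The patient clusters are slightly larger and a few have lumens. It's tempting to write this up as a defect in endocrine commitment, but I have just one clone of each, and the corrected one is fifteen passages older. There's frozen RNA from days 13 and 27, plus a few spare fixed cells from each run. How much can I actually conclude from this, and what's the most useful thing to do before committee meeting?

You can conclude that this patient clone reproducibly makes fewer beta-like cells than its corrected partner, despite similar progenitor numbers. You can't yet attribute that to HNF1A, because three runs of one pair don't separate genotype from clone or passage. Similar glucagon also argues somewhat against a general commitment defect.

The most useful step is staining the fixed cells, assuming they're from day 27, for chromogranin A alongside C-peptide, NKX6.1 and glucagon. Fewer chromogranin-positive cells would support reduced endocrine formation, while equal numbers would suggest altered subtype choice or low insulin expression. Pilot the stain on expendable cells, and add SOX9 if there's enough, since the lumens hint at persisting progenitor or ductal cells.

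Next, run qPCR on all six differentiations for CHGA, NEUROD1, INS, GCG, SST, ARX, PAX4 and SOX9, plus the HNF1A target SLC2A2. Your time points probably straddle the NEUROG3 peak, so an unchanged result there would mean little. Send both clones for a SNP array now, as culture-acquired changes can alter differentiation.

The progenitors could also differ already. Especially without BMP inhibition, double positives can express the intestinal marker CDX2, a possible sign of poor endocrine potential. Add it to the day 13 qPCR, but only co-staining stage 4 cells will show whether it's in the double positives, and a low result won't prove they're competent.

I'd tell the committee, "The patient clone shows reduced beta-like cell yield despite similar PDX1/NKX6.1 percentages." Then propose two more clones per genotype at similar passages, with stage 5 sampling for NEUROG3 and cell death. If clones are scarce, introducing the mutation into a control line is a good independent test.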